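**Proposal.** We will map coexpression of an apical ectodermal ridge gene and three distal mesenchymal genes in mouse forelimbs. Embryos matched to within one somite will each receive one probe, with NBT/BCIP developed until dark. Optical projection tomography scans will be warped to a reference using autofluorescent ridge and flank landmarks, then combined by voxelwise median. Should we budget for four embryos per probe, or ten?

**Review.** Most reviewers would worry about developmental variation, but your close somite matching answers that.

My concern is that membership of a tissue is being inferred from overlap in an image. Wherever adjacent layers go unresolved, one inherits the other's signal. In epithelial cultures, for instance, reporter-positive cells lying on top of the sheet pass for members of it in flattened images.

Your overlying layer is the ridge, and dark precipitate will mask the autofluorescence needed to locate it. Although one might anticipate an outward shift and a gap, its signal actually maps into the mesenchyme, probably owing to weak landmarks and limited resolution. Ten embryos would share that error, and the median would preserve it as coexpression.

Budget for about four per probe, and spend the savings on peroxidase and fluorescent tyramide detection of the ridge gene, without glutaraldehyde. Expect some overlap to remain, since warping can't reliably separate touching layers. Map a marker pair known to be adjacent but separate, treat overlaps of similar depth as unresolved, and confirm candidates by double labelling.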